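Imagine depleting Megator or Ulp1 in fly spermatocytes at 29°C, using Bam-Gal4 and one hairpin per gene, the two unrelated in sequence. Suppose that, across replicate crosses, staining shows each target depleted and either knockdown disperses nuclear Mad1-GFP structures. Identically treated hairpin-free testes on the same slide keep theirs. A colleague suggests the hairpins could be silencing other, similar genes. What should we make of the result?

Let's start with the hairpin. Bam-Gal4 drives it in late spermatogonia and early spermatocytes, where it is diced into small RNAs. These reach the intended transcript, and staining confirms that the protein falls. Some could also reach another transcript, so depletion alone doesn't answer our colleague.

What would that alternative require, though? The hairpins are unrelated, so their accidental targets should differ. Each would have to hit something else needed for Mad1 localisation, while the confirmed depletions were irrelevant. Yet Megator, the fly Tpr, is an established Mad1 anchor, and Ulp1 is a SUMO protease associated with the same nuclear pore machinery. One hairpin per gene doesn't formally exclude an off-target effect for either, but two connected targets giving the same phenotype makes it a much poorer explanation.

Next we follow Mad1-GFP. It is made, imported, assembled into structures and finally imaged. Could it be lost through heat or sample preparation? The controls experienced the same 29°C, handling and slide and kept their structures, so those losses cannot reasonably explain the difference. Once released, Mad1 could spread through the nucleoplasm, leave the nucleus or be partly degraded. Our images may not apportion those fates, but each still means that the structures were not maintained.

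We should conclude that Megator and Ulp1 are each very likely required to assemble or maintain nuclear Mad1 structures in spermatocytes. A second hairpin or an RNAi-resistant rescue would add formal confirmation, but the reading stands without it. It leaves open whether Ulp1 acts on Mad1 directly or through Megator or other pore components.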